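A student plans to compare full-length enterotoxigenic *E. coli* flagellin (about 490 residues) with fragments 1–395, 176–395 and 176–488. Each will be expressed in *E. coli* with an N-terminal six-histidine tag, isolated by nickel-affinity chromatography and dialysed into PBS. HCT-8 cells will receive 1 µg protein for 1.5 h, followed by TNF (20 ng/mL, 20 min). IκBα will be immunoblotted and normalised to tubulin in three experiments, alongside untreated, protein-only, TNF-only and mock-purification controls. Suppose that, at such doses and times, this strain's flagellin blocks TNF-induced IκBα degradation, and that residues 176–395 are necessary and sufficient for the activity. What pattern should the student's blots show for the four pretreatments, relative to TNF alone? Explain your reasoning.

All four proteins contain residues 176–395, so each should be active unless something else about the constructs interferes.

The shared histidine tag needn't cancel exactly, since it adjoins residue 176 in two fragments and is absent from the mock preparation. However, it would have to misfold or cover the active region, or inhibit TNF signalling itself. Neither is likely for six terminal residues on a region of 220.

Equal masses also give unequal molar doses, with roughly 1.2 to 2.2 times as many fragment molecules as full-length ones. That favours the fragments, so it affects potency rankings without hiding activity. Finally, full-length flagellin can stimulate TLR5 and alter IκBα itself, whereas the truncations lose part or all of that binding site. The protein-only lanes will reveal any such baseline shift.

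The student should therefore see a faint IκBα band with TNF alone or mock preparation plus TNF, and a clearly stronger band after all four pretreatments: full-length, 1–395, 176–395 and 176–488. Each IκBα/tubulin ratio should stay near its protein-only value. Protection by 176–395 demonstrates sufficiency, while demonstrating necessity would take a construct lacking that region.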